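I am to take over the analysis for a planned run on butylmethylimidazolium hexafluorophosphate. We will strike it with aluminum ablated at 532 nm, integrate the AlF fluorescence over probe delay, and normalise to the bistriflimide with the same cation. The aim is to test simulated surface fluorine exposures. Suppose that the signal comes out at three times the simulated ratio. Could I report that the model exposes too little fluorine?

What would that claim rest on? I would be reading one material with a ruler graduated on another. A ruler like that includes the first material's efficiency, so a change in efficiency masquerades as a change in the thing measured. Calcium imagers face this when they switch indicators: the new one can give smaller peaks, and inherited norms then label healthy animals abnormal.

My ruler is bistriflimide's AlF output per exposed fluorine. If hexafluorophosphate is more productive, I would overestimate its exposure and perhaps reject a sound model. I don't know that it is. But short-chain tetrafluoroborate roughly matches bistriflimide with a third of the exposure, while triflate gives about 0.07 with nearly equal exposure. Since anions can depart from prediction more than tenfold, a factor of three cannot convict the simulation.

So I need a measured response for this anion, without borrowing tetrafluoroborate's either. I'll pilot it against the reference near 42 J/cm², leaving time for a signal over tenfold below prediction, then repeat near 11 J/cm². I'll compare both ratios with bulk fluorine density as well as exposure, since aluminum probably samples beneath the outermost atoms. I'll report them as relative yields, and plan further hexafluorophosphate runs from them.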